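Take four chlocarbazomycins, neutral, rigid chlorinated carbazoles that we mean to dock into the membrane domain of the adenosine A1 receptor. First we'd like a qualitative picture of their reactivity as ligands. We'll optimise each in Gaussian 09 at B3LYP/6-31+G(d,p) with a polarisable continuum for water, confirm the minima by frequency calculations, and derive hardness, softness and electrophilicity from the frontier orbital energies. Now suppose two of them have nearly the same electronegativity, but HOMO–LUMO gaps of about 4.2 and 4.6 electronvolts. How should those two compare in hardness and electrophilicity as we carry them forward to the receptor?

Let's put numbers on the board. Taking hardness as half the gap, we get 2.1 and 2.3 eV. Electrophilicity is electronegativity squared divided by twice the hardness, so at equal electronegativity the ratio is 4.6/4.2, or about 1.10. With an illustrative electronegativity of 3.5 eV, we get roughly 2.9 and 2.7 eV.

Could moving from water to a less polar pocket reverse this? For neutral, rigid molecules, a continuum tends to shift both frontier orbitals together, changing the gap by roughly 0.1 eV or less. These close analogues should also shift similarly, whereas we would need a differential change of 0.4 eV to erase the hardness order. Erasing the electrophilicity order would take an electronegativity difference of about 5%, or roughly 0.16 eV. That margin is narrower, but still larger than the likely differential solvent shift.

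So we carry forward the 4.2 eV compound as softer and about 10% more electrophilic, and the 4.6 eV compound as harder. That qualitative order should hold in the receptor's less polar surroundings. It describes electronic reactivity, while binding affinity will depend on fit, contacts and desolvation.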